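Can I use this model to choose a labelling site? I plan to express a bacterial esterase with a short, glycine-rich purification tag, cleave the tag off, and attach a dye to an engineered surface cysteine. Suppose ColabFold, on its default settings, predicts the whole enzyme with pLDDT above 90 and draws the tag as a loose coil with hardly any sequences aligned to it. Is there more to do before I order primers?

Match the coil to your construct map first. It lies entirely in the tag, which you will cleave off, so every residue in the protein you will label is confidently predicted.

Poorly covered coil deserves a second search when you need to know the structure of that region. In glycine-rich silk repeats, ColabFold's MMseqs2 search aligns almost nothing and AlphaFold2 draws coil, whereas Jackhmmer finds far more sequences and produces a consistent fold at low confidence. Someone who called those repeats disordered, or discarded them, would be acting on a result that depends on the search. They should rerun with Jackhmmer and treat the fold as a hypothesis.

Your tag resembles that case, but sparse coverage is ordinary for a short artificial addition, and its shape has no bearing on the cleaved enzyme. Finding more sequences for it would not help you place the dye.

Hide the tag in your viewer, choose an exposed residue away from the active site, and order your primers using the model you have.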